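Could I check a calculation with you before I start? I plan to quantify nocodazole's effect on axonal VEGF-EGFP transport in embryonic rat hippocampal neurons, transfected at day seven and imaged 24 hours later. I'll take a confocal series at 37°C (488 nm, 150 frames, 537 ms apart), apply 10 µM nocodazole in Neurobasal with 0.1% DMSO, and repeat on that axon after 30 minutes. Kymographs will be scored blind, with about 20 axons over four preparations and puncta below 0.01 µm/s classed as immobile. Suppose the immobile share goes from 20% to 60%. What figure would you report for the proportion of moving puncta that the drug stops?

The relevant denominator is the population that was moving before treatment. Of every 100 puncta, 80 move initially and 40 move afterwards, so the loss is 40 out of 80. Equivalently, the calculation is (0.60 − 0.20)/(1 − 0.20) = 0.50. The rise of 40 percentage points uses all puncta as its denominator, while the final 60% includes the share that was already immobile.

One concern is that the second recording also follows earlier illumination, solvent exposure and a 30-minute wait. These would have to stop a substantial share of transport to change the interpretation. For example, if vehicle alone raised immobility to 30%, the drug-specific figure would fall to about 43%. With only about 80 seconds of prior imaging and 0.1% DMSO, a large effect is unlikely at modest laser power in warm, buffered medium, whereas 10 µM nocodazole acts directly on the transport tracks. A few vehicle-treated axons would measure any such drift.

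The immobility threshold could also matter if it lay below the resolution of the recording. However, 0.01 µm/s over 80 seconds corresponds to about 0.8 µm, which is resolvable by confocal microscopy. Typical motor-driven puncta travel much farther, so misclassification should be minor.

Finally, puncta enter and leave the field between recordings, so the result describes a net population change and does not follow individual vesicles. Comparing total puncta per length of axon would reveal any major change in that population.

The figure to report is 50%, described as nocodazole halving the mobile fraction, from 80% to 40%, after 30 minutes. It is best calculated from each axon's own baseline and then summarised across the four preparations.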